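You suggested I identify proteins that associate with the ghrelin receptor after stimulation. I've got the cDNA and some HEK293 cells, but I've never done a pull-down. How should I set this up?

Start with a FLAG pull-down. Tag the receptor's N-terminus, since tail tags, especially bulky ones, may hinder G protein coupling. Confirm that it still signals by comparing full ghrelin calcium concentration-response curves with untagged receptor at similar expression, as binding or one saturating dose can hide lost potency.

Transfect one 15 cm dish per condition. At 48 hours, compare vehicle with 100 nM acylated ghrelin for five minutes, including an untagged receptor control.

Wash with PBS, crosslink with 1 mM DSP for 30 minutes to hold transient partners, and quench with Tris. Solubilize for an hour at 4 °C in buffered saline with 1% dodecyl maltoside, 0.1% cholesteryl hemisuccinate, and protease and phosphatase inhibitors. Clarify, bind to 25 µL of anti-FLAG beads for two hours, wash four times in 0.05% detergent and elute with FLAG peptide.

Blot for receptor and beta-arrestin first, using DTT without boiling, which aggregates receptors. Then submit triplicates for mass spectrometry. If partners wash away, try TurboID proximity labeling.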